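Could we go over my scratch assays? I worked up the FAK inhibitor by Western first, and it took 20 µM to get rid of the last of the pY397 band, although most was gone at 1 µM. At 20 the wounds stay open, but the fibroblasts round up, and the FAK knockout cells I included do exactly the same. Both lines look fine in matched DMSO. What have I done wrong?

Your only real misstep was chasing the last of the pY397 band. Cells without FAK respond identically at 20 µM, so the rounding and open wounds at that dose are off-target effects. Including the knockout was exactly the right call.

Repeat with 0, 0.1, 0.3, 1 and 3 µM in both lines, keeping DMSO matched. Pretreat for an hour, scratch, wash, and replace the drug in 0.5 to 1% serum to limit proliferation. Image the same positions every few hours for up to 24 hours, and check viability and pY397 relative to total FAK at the end. Aim for roughly 80 to 90% inhibition with the knockout unaffected.

Compare each line's closure rate with its own vehicle control, since FAK-null fibroblasts usually migrate slowly anyway. Make sure the knockout closes enough for further slowing to be detectable. Slowing only in the parental line supports an effect through FAK.

If both lines slow together, switch to a chemically different inhibitor, bearing in mind that several also hit Pyk2, which FAK-null cells often upregulate. If neither slows despite good inhibition, closure may need little FAK kinase activity, as FAK also acts as a scaffold. Rescuing the knockout with wild-type or kinase-dead FAK would test that.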